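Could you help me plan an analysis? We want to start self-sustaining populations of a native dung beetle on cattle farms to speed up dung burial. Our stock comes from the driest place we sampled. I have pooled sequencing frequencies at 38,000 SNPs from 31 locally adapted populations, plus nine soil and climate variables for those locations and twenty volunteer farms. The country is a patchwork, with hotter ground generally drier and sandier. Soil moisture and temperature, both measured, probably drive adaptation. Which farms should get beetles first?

Rank the farms by geometric genomic offset, and estimate the SNP effects one environmental variable at a time. That choice matters most. Given all nine variables together, a latent factor mixed model (LFMM) has too few populations to divide effects reliably among correlated predictors. Its noisy coefficients can rank sites worse than plain environmental distance. Separate fits count shared effects repeatedly, but that can be the smaller error when the real drivers are on your list.

1. Standardize the variables across your populations, and apply those same means and standard deviations to the farms.
2. Choose the number of latent factors, K, from a genetic principal component analysis. Retain every SNP that passes quality and frequency filters, without selecting outliers.
3. With frequencies in Y and environments in X, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in R's LEA package for each variable k.
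4. Bind the nine vectors into B, with L rows for SNPs and nine columns.
5. For each farm, take its vector d of environmental differences from the source and calculate dᵀBᵀBd/L. Use the whole matrix, because adding nine single-variable offsets loses the cross terms. Start releases where offsets are lowest.
6. Check the order against squared Euclidean distance and against a joint fit to the leading environmental principal components, with the farms projected onto them. Keep about 95% of the variance, since keeping everything reproduces the ordinary joint fit. Repeat while leaving out each population.

Treat disagreements as uncertainty, because the advantage of separate fits has not been validated on real data. If your variables turn out to be merely proxies, consider the component approach, although truncation can discard causal information.

Your dry-edge stock suits this analysis better than a central source would. Even so, please don't present the scores to farmers as probabilities of success.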